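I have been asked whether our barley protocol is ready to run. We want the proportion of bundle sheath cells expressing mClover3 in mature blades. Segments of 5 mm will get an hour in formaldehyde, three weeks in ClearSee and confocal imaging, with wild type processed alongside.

Autofluorescence would be most people's concern, but the wild type covers that.

What bothers me is counting only what survives a long extraction. Whatever is weakly secured can disappear during processing and be scored as missing. A cross-linked protein complex can similarly split on a gel while remaining whole in solution, possibly because the run separates weakened halves.

Here detergent and urea could cost me reporter, and I would undercount. I know that rice blades lose mClover3 signal after brief fixation, perhaps because fixative enters poorly. They need scraping and three hours, whereas tdTomato needs only 1.5 hours and mNeonGreen fails even after overnight fixation. For barley this is just a suspicion, so I need a pilot first.

I will divide a known positive leaf, fixing one piece as planned and another, scraped two or three times, for three hours under vacuum cycled every 15 minutes. After clearing, I will compare both with live scraped and freshly fixed pieces at matched depth and settings, and adopt a preparation only if shallow cells stay bright.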